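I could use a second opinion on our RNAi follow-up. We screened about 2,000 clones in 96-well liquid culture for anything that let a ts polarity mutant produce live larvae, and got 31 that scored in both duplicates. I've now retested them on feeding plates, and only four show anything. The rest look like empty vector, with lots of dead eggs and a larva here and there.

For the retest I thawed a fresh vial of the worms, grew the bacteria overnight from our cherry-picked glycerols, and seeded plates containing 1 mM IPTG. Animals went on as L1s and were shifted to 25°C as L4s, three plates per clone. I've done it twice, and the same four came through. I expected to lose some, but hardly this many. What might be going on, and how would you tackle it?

My best bet is that the plate retest is harsher than the screen, so only your strongest suppressors survive it. Liquid and agar differ in RNAi strength, worm physiology and how quickly they warm, and a ts mutant can be very sensitive to a degree. Some hits will also be noise, but I wouldn't discard 27 yet.

Rerun all 31 in the original liquid format alongside plates, using the same worms and bacterial cultures, plenty of empty vector controls and your four positives. Try plates at about 23, 24 and 25°C, aiming for a few percent hatching on vector, and count hatched larvae against total eggs. Let the thawed worms grow well fed for three generations first, and include the screening stock if you still have it.

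If hits return at lower temperature, use that condition. If they work only in liquid, suspect weak induction: use fresh IPTG and carbenicillin plates, and check a control with a graded RNAi phenotype, since potent clones can work on poor plates. If they fail in both formats, sequence the cherry-picked inserts and return to the library wells for any mismatches.

Also map the original hits by plate and position. Clustering at edges or on one screening day suggests cooler wells, and if those clones fail again, drop them and pursue your four.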